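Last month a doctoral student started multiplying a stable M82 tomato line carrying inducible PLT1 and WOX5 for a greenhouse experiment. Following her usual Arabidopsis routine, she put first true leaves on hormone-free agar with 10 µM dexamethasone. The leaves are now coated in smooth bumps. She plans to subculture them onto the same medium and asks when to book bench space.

The booking should wait for a fresh set of cultures. Arabidopsis roots regenerate on that medium, but tomato leaves make a crowd of globular structures that fail to form cotyledons. Another passage simply continues the treatment. The important change is to confine the inducer to a small patch, trading embryo numbers for embryos that can become plants.

She should lay new leaves on agar with neither dexamethasone nor hormones and top each with a loaded bead on the adaxial face. To prepare these, gel 10 µl droplets of sterile 1.6% alginate in excess 1% calcium chloride. Bathe them for over an hour in pH 5.8 liquid Murashige and Skoog medium containing vitamins, 20 g/l sucrose and 0.5 g/l MES. Then load them in that solution with 10 µM dexamethasone, taking two hours as a guess.

Embryos take about a month to appear and move to inducer-free medium once cotyledonary. Shoots take roughly eleven weeks in all. Yield is uncertain, so she should size the booking by how many begin to root.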